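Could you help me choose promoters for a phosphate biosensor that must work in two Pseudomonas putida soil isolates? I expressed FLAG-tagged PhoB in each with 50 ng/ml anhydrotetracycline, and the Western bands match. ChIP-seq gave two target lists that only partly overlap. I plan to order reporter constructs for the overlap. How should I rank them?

Rebuild the overlap first. Despite matching bands, PhoB's phosphorylated fraction could differ about fivefold, hiding usable promoters in either isolate. Run replicated ChIP-seq on both at 50 and 200 ng/ml, with untagged and uninduced controls, measuring phosphorylation on Phos-tag gels. Using identical thresholds, keep sites passing in each isolate at either dose. Read each site's enrichment alongside phosphorylation, separating promoters from other sites, since peak counts do not measure activity. Favor promoters whose genes respond to phoB deletion. Other labs' results are mixed, so check whether dose changes your shortlist.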